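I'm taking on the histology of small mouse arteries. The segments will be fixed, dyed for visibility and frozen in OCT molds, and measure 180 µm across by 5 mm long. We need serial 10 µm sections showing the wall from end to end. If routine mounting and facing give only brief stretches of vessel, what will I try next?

Before changing blades, I should ask what I've actually lined up. With any fine cord buried in a block, I see only the block, while the cord keeps whichever lean it froze with. Length magnifies that lean. About 2° would use up this artery's whole diameter, so I'd waste segments on fragments. A profile creeping along the vessel in successive sections would point to tilt, and islands to bowing.

My next move is to re-embed on a blade-cut surface. I'll section blank OCT flat on the chuck, lock the head and mark the rotation. Then I'll clean the cold artery of old OCT, rest its entire length on that surface and freeze it under chilled OCT. I'll retract, reseat to the mark, equilibrate and save the earliest sections. Whether the lumen keeps its shape is unknown, so a spare goes first.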